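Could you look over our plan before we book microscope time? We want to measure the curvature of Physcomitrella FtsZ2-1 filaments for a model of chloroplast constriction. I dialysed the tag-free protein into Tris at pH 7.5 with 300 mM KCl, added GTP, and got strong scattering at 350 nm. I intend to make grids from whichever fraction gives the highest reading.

Picking the brightest fraction would probably select aggregates, leaving you little curvature to measure. Moss FtsZ2-1 precipitates both near neutral pH and in high salt. Prepare it afresh, keeping it alkaline from lysis onward, and assemble 7.5 µM protein with 5 mM GTP at 25 °C in 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Exclude sodium, which inhibits activity. Book the session once trial grids show filaments only with GTP, and state in your model that curvature was measured at pH 10.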